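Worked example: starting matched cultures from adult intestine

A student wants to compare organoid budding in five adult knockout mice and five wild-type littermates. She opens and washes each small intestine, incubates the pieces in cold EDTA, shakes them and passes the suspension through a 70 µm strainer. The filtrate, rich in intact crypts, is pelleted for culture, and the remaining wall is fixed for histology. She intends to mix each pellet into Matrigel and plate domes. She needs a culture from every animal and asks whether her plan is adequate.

A hasty reviewer might predict that most of these animals will give no culture and prescribe an extra attachment step. That would confuse two different starting materials.

Direct embedding is unreliable when fetal-like spheroids are sought from a collagenase/dispase digest of the adult wall left after crypt removal. Those cells should settle from liquid medium onto set Matrigel for an hour before being covered with more gel. Here the wall goes into fixative, and the cultured pellet consists of EDTA-released crypts. These contain active stem cells and grow readily when embedded directly.

The student should therefore proceed as planned. She counts the crypts, resuspends them in cold Matrigel at the same density for every mouse, and dispenses domes into a warmed plate. Once the gel has set at 37°C, she adds medium containing EGF, Noggin and R-spondin and renews it every two to three days. The factors stay in throughout, because crypt organoids require R-spondin. She then scores budding at the same culture age in both genotypes, treating the mouse as the experimental unit.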